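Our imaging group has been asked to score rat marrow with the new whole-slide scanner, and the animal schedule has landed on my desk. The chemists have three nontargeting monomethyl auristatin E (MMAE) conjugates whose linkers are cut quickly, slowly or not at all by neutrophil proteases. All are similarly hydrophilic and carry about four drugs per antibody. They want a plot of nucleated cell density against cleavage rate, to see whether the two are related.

The standard schedule would be one injection and tissue within a week, and it could give me a flat line even if cleavage matters. At that stage, cell loss appears to be governed by hydrophobicity, which barely varies across this panel. Protease-related damage seems to develop over successive doses, and the scanner cannot measure depletion that has yet to happen.

So I will spend the animals on one late necropsy. Each conjugate group gets four intravenous doses of 10 mg/kg a week apart, beginning on day 1, alongside vehicle controls, with five rats per group. On day 29 we take sternum and femur, and those densities go on the plot. A pathologist should also grade the myeloid and erythroid compartments.

I need comparable plasma binding and antibody exposure before attributing a slope to cleavage. The timing is only lightly supported, especially for an intermediate linker, so I will track neutrophils and reticulocytes before dosing on days 8 and 22 and at necropsy. If every conjugate empties the marrow, I will repeat at a lower dose.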